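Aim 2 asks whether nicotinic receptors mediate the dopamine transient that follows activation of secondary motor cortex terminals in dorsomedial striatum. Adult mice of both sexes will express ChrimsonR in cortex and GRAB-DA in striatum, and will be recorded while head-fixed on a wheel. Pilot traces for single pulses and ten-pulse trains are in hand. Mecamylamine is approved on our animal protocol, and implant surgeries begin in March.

The primary comparison will be local mecamylamine against local saline, within mice, on counterbalanced days. Systemic dosing will not decide this question, since 10 mg/kg can spare optogenetically evoked dopamine while strongly reducing sensory responses.

We will therefore implant optofluid cannulas and deliver 0.6 µL of 2 µg/µL drug over 10 minutes at the recording site. For each pulse count, the outcome will be 100 × post-infusion peak / baseline peak. Under nicotinic dependence, we anticipate a little under half remaining. Because this dose's selectivity is unverified, we will also test whether evoked acetylcholine survives.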